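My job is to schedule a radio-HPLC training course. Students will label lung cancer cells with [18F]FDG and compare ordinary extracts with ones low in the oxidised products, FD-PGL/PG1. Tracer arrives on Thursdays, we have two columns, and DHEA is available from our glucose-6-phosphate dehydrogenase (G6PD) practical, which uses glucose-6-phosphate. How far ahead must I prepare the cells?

An hour's pretreatment would do only if inhibition carried over from a natural substrate in a cuvette to a substitute in cells. It needn't, possibly because drug action varies with substrate, or because supply and clearance shift.

DHEA, like G6PDi-1, can actually raise FD-PGL/PG1 and uptake, so my "low" sample might be the highest. G6PD knockdown can lower the peak, whereas hexose-6-phosphate dehydrogenase knockdown barely does. Labs disagree, so I need a rehearsal.

The practical's glucose-6-phosphate result can't tell me which way FDG will go. I'll reserve an earlier week to test DHEA on lysates with FDG-6-phosphate too, and to knock down each enzyme separately. That means transfecting on Monday, then blotting both proteins and labelling on Thursday, about 72 hours later. Once a knockdown demonstrably lowers the peak, I'll put its lead time in the timetable.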